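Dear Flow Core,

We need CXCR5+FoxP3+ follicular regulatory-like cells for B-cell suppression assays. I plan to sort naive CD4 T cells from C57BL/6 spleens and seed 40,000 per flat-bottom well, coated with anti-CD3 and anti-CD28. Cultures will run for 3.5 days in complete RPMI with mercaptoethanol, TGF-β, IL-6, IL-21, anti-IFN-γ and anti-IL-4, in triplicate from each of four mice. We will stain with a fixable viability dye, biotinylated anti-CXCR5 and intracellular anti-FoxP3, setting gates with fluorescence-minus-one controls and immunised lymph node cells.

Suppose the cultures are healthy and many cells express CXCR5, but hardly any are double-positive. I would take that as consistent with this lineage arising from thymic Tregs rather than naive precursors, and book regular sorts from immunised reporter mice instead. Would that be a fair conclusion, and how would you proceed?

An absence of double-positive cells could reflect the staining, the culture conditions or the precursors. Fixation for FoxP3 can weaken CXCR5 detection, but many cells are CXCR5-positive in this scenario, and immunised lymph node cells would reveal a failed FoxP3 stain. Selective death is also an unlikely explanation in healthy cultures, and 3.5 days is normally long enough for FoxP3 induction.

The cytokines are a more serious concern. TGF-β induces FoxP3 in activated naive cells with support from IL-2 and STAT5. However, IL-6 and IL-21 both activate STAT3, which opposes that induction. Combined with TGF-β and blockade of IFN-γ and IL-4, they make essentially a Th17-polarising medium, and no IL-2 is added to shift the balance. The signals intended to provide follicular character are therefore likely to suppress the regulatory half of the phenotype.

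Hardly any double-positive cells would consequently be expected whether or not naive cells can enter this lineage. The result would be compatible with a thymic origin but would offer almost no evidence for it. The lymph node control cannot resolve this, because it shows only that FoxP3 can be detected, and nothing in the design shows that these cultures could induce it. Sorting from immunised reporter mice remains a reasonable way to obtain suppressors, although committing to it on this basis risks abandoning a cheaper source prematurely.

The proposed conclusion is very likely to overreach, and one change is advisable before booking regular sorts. Removing IL-6 and IL-21 should restore FoxP3, but what would then induce CXCR5? Signalling principles do not supply the answer. Experiments have found, though the evidence is limited, that TGF-β, present from activation, induces both markers in naive mouse cells. The activated cells make enough IL-2 to support FoxP3, and adding more suppresses CXCR5, while neutralising it reduces FoxP3. Supplying IL-6 and IL-21 after Treg induction also fails, because most of the resulting CXCR5-positive cells lack FoxP3.

The smallest check is one extra set of triplicate wells per mouse. Seed the same 40,000 cells in 200 µL with only TGF-β, starting at 5 ng/mL, and anti-IFN-γ and anti-IL-4 at 10 µg/mL each. Leave IL-2 alone and stain on day 3.5 beside the original recipe.

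Roughly 40% double-positive cells, although yields may differ between laboratories, would show that the cocktail was at fault and give you a source to test for suppression. Mostly FoxP3 single-positives would suggest too much IL-2 or late TGF-β, whereas mostly CXCR5 single-positives would suggest too little IL-2. None of these outcomes would establish a thymic origin. Run this arm before booking regular sorts.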